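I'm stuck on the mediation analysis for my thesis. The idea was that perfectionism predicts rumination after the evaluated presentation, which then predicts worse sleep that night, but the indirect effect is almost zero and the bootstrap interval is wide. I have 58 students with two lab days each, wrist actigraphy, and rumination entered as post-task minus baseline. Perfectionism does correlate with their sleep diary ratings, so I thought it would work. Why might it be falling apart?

Most likely the study is too small to tell. Even two medium paths need about 70 to 80 people, and modest ones need 150 or more, so a wide interval is inconclusive.

Fit the two paths separately to find the weak one. If perfectionism doesn't predict rumination, suspect the change score, which is noisy and hides already high baselines. Use post-task rumination with baseline as a covariate. If rumination doesn't predict sleep, remember that actigraphy often scores lying still awake as sleep and agrees poorly with diaries, so try diary sleep quality and onset latency.

Keep both days in a multilevel model. If both involved presentations, plot raw rumination by day before pooling, because a repeat may produce little rise and dilute the effect. If only day two is flat, also fit day one alone. Report your original analysis and label these as exploratory. Perfectionism can also relate to sleep without acting through rumination.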